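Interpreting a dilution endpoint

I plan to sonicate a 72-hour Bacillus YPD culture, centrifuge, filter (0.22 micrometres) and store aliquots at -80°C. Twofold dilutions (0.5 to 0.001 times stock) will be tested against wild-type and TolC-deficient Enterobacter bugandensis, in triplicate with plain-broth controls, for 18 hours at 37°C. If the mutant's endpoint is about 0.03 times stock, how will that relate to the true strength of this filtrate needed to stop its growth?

Your series tests only certain strengths, so the first thing to consider is what lies between them. An endpoint of about 0.03 is the 1/32 dilution, meaning that the mutant failed to grow at 0.031 times stock but grew at 0.016. The threshold sits somewhere in that interval, well clear of either end of your range.

One possible worry is that the active ingredients are unquantified, so another Bacillus culture could easily be severalfold stronger or weaker. That would matter if you quoted the number for other preparations. Here you are asking about this filtrate, and both strains receive aliquots of the same stock. Likewise, any activity lost during sonication or filtration is already part of what you call stock.

I also considered whether spent YPD could stop growth through nutrient depletion or altered pH, which plain-broth controls would not reproduce. That could contribute at 0.5 times stock, but at your endpoint the well is about 97% fresh broth. Such a small addition is very unlikely to starve the cells or shift the pH enough to prevent growth, so inhibitory substances in the filtrate are much the likelier explanation.

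You can therefore read it as an ordinary minimum inhibitory dilution. The true strength needed is above about 0.016 and no more than about 0.031 times stock, so the endpoint will equal it or overestimate it by less than twofold. Report it as 1/32 of this batch, preventing visible growth for 18 hours at 37°C with your medium and inoculum. If you need a closer figure, test finer steps between 1/64 and 1/32.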